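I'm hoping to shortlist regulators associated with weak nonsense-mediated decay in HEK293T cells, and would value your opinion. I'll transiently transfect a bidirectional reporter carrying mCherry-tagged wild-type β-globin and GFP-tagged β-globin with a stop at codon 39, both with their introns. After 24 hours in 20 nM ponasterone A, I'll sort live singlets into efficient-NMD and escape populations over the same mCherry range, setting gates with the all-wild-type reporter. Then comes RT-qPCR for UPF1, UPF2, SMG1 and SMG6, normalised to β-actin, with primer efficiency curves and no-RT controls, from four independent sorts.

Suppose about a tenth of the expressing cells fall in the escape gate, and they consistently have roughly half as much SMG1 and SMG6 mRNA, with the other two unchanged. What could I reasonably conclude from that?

The obvious reading is that SMG1 and SMG6 belong on your shortlist. SMG1 phosphorylates UPF1 and SMG6 cleaves target transcripts, so having less of both fits weaker decay.

What could undo that? Escape cells might simply carry more plasmid and overload the pathway, but you've matched mCherry, and both populations went through the same transfection. A shift in β-actin or poorer RNA recovery should move all four transcripts together, yet UPF1 and UPF2 stay level. Could the decrease be a consequence of weak NMD? The known feedback runs the other way, since several NMD factor transcripts are themselves targets and tend to rise when decay falters. And a twofold change is about one PCR cycle, which is credible when consistent across four independent sorts.

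So the straightforward reading holds: lower SMG1 and SMG6 mRNA is associated with reporter escape in these cells, and both are reasonable candidates. Partial knockdown and restored expression would be the next steps for testing causation, but you have enough to shortlist them.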